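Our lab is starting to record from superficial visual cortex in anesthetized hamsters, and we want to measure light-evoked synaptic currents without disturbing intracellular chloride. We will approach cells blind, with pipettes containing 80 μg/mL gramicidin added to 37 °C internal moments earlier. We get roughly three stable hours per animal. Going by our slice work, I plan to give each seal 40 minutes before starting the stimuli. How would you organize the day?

Make your decision at 10 minutes. In living mouse cortex, your warm, fresh mixture opens usable patches by then, and those remaining above 100 MΩ reportedly stay unusable. Your plan risks losing half an hour per failure.

From sealing, follow series resistance with −10 mV steps, calculating megaohms as 10 divided by peak nanoamps. Start stimuli once it flattens below 100 MΩ, and switch pipettes if it misses the deadline.

Hamsters may differ, so graph your early attempts. Remake the solution if most fail. If successes arrive barely in time, test whether a few slower patches become usable before extending.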